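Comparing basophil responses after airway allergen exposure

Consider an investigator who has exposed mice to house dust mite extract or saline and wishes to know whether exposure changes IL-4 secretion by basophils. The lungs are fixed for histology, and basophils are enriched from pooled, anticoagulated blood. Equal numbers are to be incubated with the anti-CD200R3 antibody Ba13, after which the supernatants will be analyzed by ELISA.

Ba13 stimulation is routine, but it can miss responsive basophils in unsorted lung digests. Such preparations call for anti-FcεRIα (MAR-1, 1 µg/mL), with collection at 3 hours to capture transient LIF alongside IL-4 and oncostatin M. Reports of that failure are mixed, and it should not be extended to other tissues. These basophils come from blood and undergo no digestion, so Ba13 remains appropriate. Proceed with it, include isotype wells for each group, verify that stimulation raises IL-4 in the saline controls, and compare the increases between groups.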